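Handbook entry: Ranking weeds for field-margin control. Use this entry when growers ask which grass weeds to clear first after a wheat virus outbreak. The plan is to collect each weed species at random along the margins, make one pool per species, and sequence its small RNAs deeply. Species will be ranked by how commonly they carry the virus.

1. Extract plants separately and save tissue before pooling, because ranking requires individual results.
2. Test every pool by RT-PCR, including sequencing-negative ones. Sequencing can miss a virus even when most plants test positive, and one strong library sets no detection limit for another.
3. Include a positive control and an extraction blank. Sequence the products, since host sequence can give expected-size bands.
4. Test each plant in RT-PCR-positive pools, because reads do not track the share infected.
5. Rank species by positives divided by plants tested, with binomial intervals.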